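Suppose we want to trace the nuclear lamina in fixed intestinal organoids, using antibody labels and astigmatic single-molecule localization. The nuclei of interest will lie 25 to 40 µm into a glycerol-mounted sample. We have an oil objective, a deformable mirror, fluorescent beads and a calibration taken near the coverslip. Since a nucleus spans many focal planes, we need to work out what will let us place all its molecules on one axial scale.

An astigmatic spot reports height only to the extent that its width difference, W = x width − y width, changes with z. For a small displacement, δW ≈ m δz, where m is the calibration slope. Hence axial error ≈ uncertainty in W divided by |m|.

If m shrinks, error grows. A fresh calibration can remove bias but leaves m small, so the spot shape itself must change.

This loss occurs with fixed astigmatism tens of micrometres into glycerol-mounted brain slices under oil objectives, despite adaptive correction, and it prevents stitching. Organoids are a different material, so measure m there. Step embedded beads through known z positions near the coverslip and at working depth, with the usual correction and fixed astigmatism, and compare slopes after allowing for focal shift.

The remedy follows by requiring W(z) to stay constant across depths. Simulate the point spread function for your optics and medium at each depth, and solve for the amplitude that preserves the shallow curve. If the deep beads show a clearly flatter slope, add those increasing amplitudes to the correction.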